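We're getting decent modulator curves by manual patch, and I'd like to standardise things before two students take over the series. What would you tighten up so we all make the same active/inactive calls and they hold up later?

I'd tighten the GABA test concentration first, because it changes apparent potentiation more than almost anything else, and then write down the calling rules. These are reasonable starting values to check against your existing data.

1. Work at EC10 to EC20, verified against a saturating GABA application in every cell. Exclude cells outside that window.
2. Fix the recording conditions, including solutions, holding potential (typically −60 mV), temperature, passage range and time after induction or transfection.
3. Use one application protocol, such as 30 seconds of modulator preapplication, 3 to 5 seconds with GABA and at least 60 seconds of wash. Require three baseline responses within 10% and washout to within 20%.
4. Set cell acceptance limits, such as a gigaohm seal, series resistance below 15 MΩ and changing less than 25%, and a control current of at least 100 pA. Log every exclusion with its reason.
5. Match DMSO in all solutions, ideally at 0.1%, and run vehicle and a reference modulator daily. For a benzodiazepine site series, use 1 µM diazepam. Only accept an inactive result if that cell subsequently responds to the reference.
6. Define the calls at a fixed concentration, using at least five cells over two independent days. For example, active means a mean change above both 20% and three standard deviations of the vehicle response, with a confidence interval excluding zero. Provisionally inactive means the whole interval lies within ±20%. Anything else is inconclusive and gets a predefined repeat.
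7. For a benzodiazepine site series, confirm inactives with full curves with and without 3 µM flumazenil. Potentiation there may be cancelled by inhibition elsewhere, particularly with a 4′ halogen on the pendant phenyl. If currents fall concentration-dependently below time-matched GABA plus flumazenil controls, record "no net modulation alone, inhibition with flumazenil". If both curves are flat, record "no detectable modulation".
8. Share one analysis script, reporting percentage change from control, and only quote an EC50 when the curve reaches a plateau. Keep raw traces linked to compound batch, stock date and operator.

Before handing over, have all three of you test the same blinded set containing a strong modulator, a weak one, an inactive and vehicle. The weak one will reveal most disagreements. If your calls differ, analyse each other's traces to see whether the difference comes from recording or analysis.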